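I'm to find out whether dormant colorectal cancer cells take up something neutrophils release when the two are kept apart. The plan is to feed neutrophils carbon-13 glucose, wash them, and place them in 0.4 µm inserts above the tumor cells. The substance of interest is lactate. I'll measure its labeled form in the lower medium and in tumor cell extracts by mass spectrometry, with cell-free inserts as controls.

The usual approach is an insert alone, and its weakness is that a blank can mislead for lipids. With these two cell types, at least by qualitative fluorescence, conditioned medium can deliver lipid label when the insert shows none. If I were tracing lipid, I'd add unfiltered medium with dye and debris controls. But I'm following lactate, a small dissolved molecule that diffuses freely through these pores, and that is just what inserts are suited to. I have no reason to add a medium-transfer arm. I'll run the inserts as planned.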